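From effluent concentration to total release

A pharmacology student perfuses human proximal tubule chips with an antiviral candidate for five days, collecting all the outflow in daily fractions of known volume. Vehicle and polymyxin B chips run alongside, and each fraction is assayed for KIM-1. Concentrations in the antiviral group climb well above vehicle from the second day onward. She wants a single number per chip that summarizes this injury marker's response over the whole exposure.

Effluent KIM-1 arises through expression followed by shedding. A compound can kill without stimulating those steps, so flat readings require viability and exposure checks, whatever polymyxin does. This antiviral itself raises KIM-1, so ordinary quantification applies.

Shed protein is carried into the collection tube. A fraction with concentration C and volume V therefore contains the amount C × V. Because successive fractions cover the entire exposure, total release is Σ(C × V). Calculate that sum for each chip and compare with vehicle, using chips as replicates. The difference estimates the release attributable to treatment.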